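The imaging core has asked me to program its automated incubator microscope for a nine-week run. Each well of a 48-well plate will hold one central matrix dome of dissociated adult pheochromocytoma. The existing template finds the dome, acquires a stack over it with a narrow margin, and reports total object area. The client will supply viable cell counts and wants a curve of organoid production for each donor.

The template decides where growth can be found before anything has grown. These cells can leave the matrix and produce organoids outside it from roughly day 14, possibly beyond that margin. Meanwhile, the network inside can shrink into one dense cluster, which the software would happily measure as an organoid. The curve could end up describing the wrong population.

I'll replace the crop with a 4× mosaic reaching every wall, with focal planes from the floor to the dome's top. It will run at plating and weekly. The first mosaic will supply a dome outline and a record of aggregates to exclude.

I want three output classes: organoids beyond the outline, organoid-like objects within it, and dense clusters. I'll use one size threshold across donors, review classifications at 10×, and plot organoids per viable cell plated by location, omitting dense clusters.

The client must also feed gently from clear spots, check the withdrawn medium, and collect medium and floor rinses at harvest. This behaviour is sparsely documented, so our own mosaics must justify any later cropping.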